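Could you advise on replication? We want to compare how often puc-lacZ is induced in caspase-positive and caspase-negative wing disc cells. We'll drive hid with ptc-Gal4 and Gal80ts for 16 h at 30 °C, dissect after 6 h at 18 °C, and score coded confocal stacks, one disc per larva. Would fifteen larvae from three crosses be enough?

Scorer bias is the usual objection, and your coded stacks cover it. Before choosing a number, notice that one of your groups is dying while you measure something it must make and retain. Failing cells often lack their usual markers, and replication only makes that error more precise. In mice with tagged synuclein, deposits missing the standard phosphorylation mark often sit in dying cells, for unknown reasons, so relying on it overlooks deaths.

Your vulnerable mark is puc-lacZ. After 16 h of hid plus recovery, it is depleted in dying cells, probably by apoptosis itself. Fifteen larvae could convincingly, and wrongly, suggest that only survivors activate JNK.

Change to 6 h at 30 °C and 6 h at 18 °C, which reveals the reporter in both groups. Keep the recovery, because induction is barely visible when the short pulse ends. Pilot this beside identically shifted larvae lacking hid, and set your sample size from the variation between larvae on that schedule.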